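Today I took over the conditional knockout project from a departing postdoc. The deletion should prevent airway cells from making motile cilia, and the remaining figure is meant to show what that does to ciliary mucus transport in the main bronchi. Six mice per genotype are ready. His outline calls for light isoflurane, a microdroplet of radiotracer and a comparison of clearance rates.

What else could move that droplet? Every breath out could, enough for mice with immotile cilia to look only about 20% impaired. Healthy airways gain little from airflow, so one correction cannot serve both genotypes.

I need breathing stopped. My order will be euthanasia, immediate deposition, then imaging, all at 37°C, followed by the ratio of knockout to control slopes over the first five minutes.

Since reports conflict, I'll run reference animals first. Freshly euthanized normal mice should clear almost as fast as living ones, and proven immotile mice should clear essentially nothing.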